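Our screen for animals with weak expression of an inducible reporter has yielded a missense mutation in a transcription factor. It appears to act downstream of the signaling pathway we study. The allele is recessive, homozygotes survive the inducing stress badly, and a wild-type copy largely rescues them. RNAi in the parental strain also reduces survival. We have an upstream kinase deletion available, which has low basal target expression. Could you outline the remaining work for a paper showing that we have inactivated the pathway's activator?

Written now, your paper might report a loss of function that is really a gain, and an activator that represses by default. If signaling normally converts the factor from repressor to activator, a mutation could prevent that conversion. Wild-type protein may outcompete the altered form, explaining recessiveness and rescue. RNAi would still reduce survival by preventing induction.

First, and above all, repeat the RNAi in your mutant. Run wild type in parallel, give both empty-vector controls, and measure the knockdown. A recovering reporter shows that the mutant product actively causes the defect. Judge survival separately, because removing the protein can only bring it toward the null level.

Second, get nulls, ideally two independent ones. If RNAi restored expression, you can mutagenize your strain, select reporter-positive revertants and sequence the gene for premature stops.

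Third, compare wild type with m/m, m/+, m/null, null/+ and null/null, where m is your allele. Finding both m/m and m/null more severe than null/null reveals a harmful activity, however healthy m/+ appears.

Fourth, assay several native targets in nulls and wild type, both resting and stimulated. Loss of induction establishes a positive role. An ordinary baseline does not rule out repression, since background signaling may already lift it.

Fifth, combine a factor null with your kinase deletion. If basal expression comes back, the factor represses when the signal is missing. With lost induction, this supports a switch. Expect the double mutant to match the factor null, and suspect additional pathway outputs if it falls short. Confirm that reintroducing the normal factor brings expression down again.

Until then, report the phenotypes without an allele class or regulatory direction. This concern rests on a single gene, so your original reading may well hold. Adopt loss of function if effective knockdown gives no reversion and no readout is worse than in the null.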